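Dear student,

Staining for phosphorylated synuclein is meant to find protein deposits in the brain, so that their host cells can be examined. But in mice with fluorescently tagged synuclein, some deposits lack that stain, often in dying cells. Nobody knows why. Insist on the stain, and the population looks healthier because its casualties have been left out. Keep that in mind as we turn to your plan.

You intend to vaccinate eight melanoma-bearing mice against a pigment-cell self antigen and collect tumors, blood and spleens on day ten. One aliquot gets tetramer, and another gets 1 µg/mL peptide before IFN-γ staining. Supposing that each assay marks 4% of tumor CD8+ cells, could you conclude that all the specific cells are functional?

You too would be judging health among cells admitted by a stain, and any stain that misses the unwell gives a flattering picture. Your admission stain is the tetramer. It can miss impaired tumor T cells, probably through low receptor density or affinity, while abundant peptide still coaxes IFN-γ from them. Matching percentages could therefore conceal substantial dysfunction.

So no, you couldn't. Tetramer counts are an unsafe denominator, and you have no fluorescent tag to supply the true total. Plot the two frequencies side by side for tumor and blood. Then titrate peptide in tenfold steps, normalizing to each sample's top-dose plateau. Compare tumor with spleen for sensitivity, and compare their responders for IFN-γ brightness and CD107a exposure.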